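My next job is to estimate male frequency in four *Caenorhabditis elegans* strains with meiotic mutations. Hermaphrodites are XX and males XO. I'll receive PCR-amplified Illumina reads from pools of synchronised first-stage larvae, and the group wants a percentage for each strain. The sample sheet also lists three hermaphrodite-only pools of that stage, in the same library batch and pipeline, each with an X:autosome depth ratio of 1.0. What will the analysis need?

First I should look at what XX animals alone give under this protocol, because every percentage depends on it. The sheet answers that: the hermaphrodite pools are at 1.0.

I look because XX animals can fall well short. Female *Strongyloides ratti* infective larvae give something like 0.7 in amplified Illumina libraries, most likely owing to GC bias, and the standard formula would call them about 60% male. I hold that number loosely, as it stems from one dataset and labs don't all see the same thing. That is why the check has to be local. Had our controls been low, I would have tried dividing each pool's ratio by theirs before converting it.

Our controls match the samples in species, stage, batch and pipeline, and they show no deficit. Dividing by 1.0 would change nothing, so I can follow the usual steps.

1. I'll map and filter the mutant reads with the settings used for the hermaphrodite pools, so that the comparison stays valid.
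2. I'll calculate mean depth across the X and across the five autosomes, excluding the same regions in every sample.
3. I'll divide X depth by autosomal depth to get R for each pool.
4. I'll convert R to a male fraction with 2(1 − R). A ratio of 0.9 would mean 20% males, and 0.85 would mean 30%. This assumes equal DNA per animal, which is reasonable for synchronised larvae this young.
5. I'll multiply by 100 and round sensibly, since a shift of 0.01 in R moves the answer by two percentage points.

There is no reason to order more libraries or add a GC correction. I'll report the four percentages from the standard formula, with one sentence noting that the matched XX pools give 1.0.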